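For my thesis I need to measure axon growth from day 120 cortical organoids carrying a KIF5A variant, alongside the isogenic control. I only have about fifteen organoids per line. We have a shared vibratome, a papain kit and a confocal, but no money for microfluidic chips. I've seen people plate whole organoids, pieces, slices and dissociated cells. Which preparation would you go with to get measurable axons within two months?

I'd cut the organoids into small explants and grow them on laminin. You get many pieces per organoid, the neurons survive better than after dissociation at day 120, and axons extend clear of the tissue within a week or two.

1. Coat glass with 0.1 mg/mL poly-D-lysine, wash well, then add 10 to 20 µg/mL laminin overnight.
2. Cut 0.5 mm pieces from the outer tissue, discarding the necrotic core.
3. Plate in barely enough Neurobasal/B27 to cover them, with 20 ng/mL each of BDNF and NT-3. Top up gently the next day, then half-feed every three days.
4. Image on days 3, 7 and 14, measuring the longest axons and Sholl crossings from the explant edge.
5. Fix and stain for SMI-312 and MAP2 to distinguish axons from dendrites. Score swellings too, since KIF5A variants can affect transport without changing length.

Pilot with two organoids per line, then use about eight, keeping the rest in reserve. Plate both genotypes together, analyse blind and average per organoid, using separate differentiations if available.

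If you need single-axon lengths, dissociate two or three spares with papain and measure sparse neurons after three to five days. Vibratome slices are better when tissue architecture matters, but plate them 1 to 3 hours after cutting, since slices left floating for days can fail to attach to glass. I'd skip whole organoids, which give only one sample each.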